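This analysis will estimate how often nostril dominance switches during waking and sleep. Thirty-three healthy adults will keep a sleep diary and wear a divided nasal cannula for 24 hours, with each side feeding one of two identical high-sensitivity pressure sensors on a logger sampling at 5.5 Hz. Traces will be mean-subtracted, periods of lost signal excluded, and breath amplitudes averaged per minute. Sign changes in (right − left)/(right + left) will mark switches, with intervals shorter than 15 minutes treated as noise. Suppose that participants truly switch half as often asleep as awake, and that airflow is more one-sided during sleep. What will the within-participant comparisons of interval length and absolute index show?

I first wonder whether unequal channels could fake asymmetry. A 10% gain mismatch shifts the index by only about 0.05 near balance, which is small beside ordinary nasal dominance, and each person carries the same sensors through both states. A prong displaced by the pillow could do more, but it would need to be large, sustained and common across participants to overturn the comparison. Excluding lost signal removes the worst cases, so I'd expect mostly added scatter.

Then I consider timing. Sampling at 5.5 Hz easily resolves breaths, and dominance typically lasts hours, so the 15-minute rule should mainly remove flicker around zero. An eight-hour night does hold only a few intervals, and the longest are the likeliest to be cut by its boundaries. That could shrink the measured ratio, but is unlikely to erase a twofold difference in switching rate.

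So I expect both comparisons to recover the real pattern: longer dominance intervals during sleep, roughly double the waking length or somewhat less, and a higher mean absolute index during sleep. Switches per valid recorded hour should be about halved. Since pressure rises nonlinearly with flow, I'd read the index as a measure of one-sidedness, without treating it as an exact airflow fraction.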